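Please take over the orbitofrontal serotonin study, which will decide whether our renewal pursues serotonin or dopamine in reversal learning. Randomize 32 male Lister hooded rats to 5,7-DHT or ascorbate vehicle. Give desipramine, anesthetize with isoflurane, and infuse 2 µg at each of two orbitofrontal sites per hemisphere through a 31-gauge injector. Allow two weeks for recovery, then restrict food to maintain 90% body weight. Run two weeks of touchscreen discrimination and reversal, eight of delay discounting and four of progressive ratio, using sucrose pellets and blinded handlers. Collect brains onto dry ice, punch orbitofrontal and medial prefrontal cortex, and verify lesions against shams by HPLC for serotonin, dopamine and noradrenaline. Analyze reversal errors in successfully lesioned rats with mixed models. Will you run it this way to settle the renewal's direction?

The renewal depends on knowing how depleted each rat was while it was reversing, so I traced the design back from that requirement. The toxin can damage noradrenergic terminals, but desipramine protects them, and your HPLC panel checks both catecholamines. Shams share the anesthesia, ascorbate and injector damage, while the medial prefrontal punch addresses spread. Reversal comes first, so the later tasks cannot contaminate it.

The timing of verification is more troubling. Reversal testing ends about four weeks after surgery, but brains are collected at about sixteen. A local cortical infusion destroys terminals while largely sparing raphe cell bodies, and serotonergic axons can sprout back over months. Tissue serotonin at week sixteen may therefore substantially understate the depletion present during reversal. Comparing against shams of the same age does not correct this, because only the lesioned animals are recovering.

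That error feeds directly into your inclusion rule. Rats that were well depleted during reversal could be discarded as failures, leaving a small group selected for unusually severe damage or poor regrowth. We could miss a real effect, distort its size, or be unable to tell a true negative from a failed lesion. A separate group killed early would confirm that the surgery works, but could not classify the individual rats whose errors we analyze.

The design also never manipulates dopamine. Measuring it checks lesion selectivity, but an absent serotonin effect would not establish a dopaminergic mechanism.

I will run it with one procedural change, collecting brains immediately after reversal and leaving discounting and progressive ratio for another cohort. As a precaution, I would treat the result as deciding only whether orbitofrontal serotonin merits the renewal. The extent of recovery is uncertain, but I am fairly confident that a twelve-week gap risks misdirecting that decision.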